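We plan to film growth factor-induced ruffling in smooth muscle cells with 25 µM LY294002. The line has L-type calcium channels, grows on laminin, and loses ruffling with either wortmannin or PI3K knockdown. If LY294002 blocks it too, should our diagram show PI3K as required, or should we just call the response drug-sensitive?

Naming a target from a blocker is risky when the blocker also reaches something else that shapes the readout. Gadolinium, used to measure neuronal sodium leak, apparently blocks an opposing current too, making the leak look small. LY294002, like the PKC inhibitor Go6983, reportedly affects L-type channels, so either can falsely implicate its kinase in a shape change.

That mistake, however, needs the attribution to rest on the suspect drug. Yours also rests on an unrelated inhibitor and a knockdown, and no action of LY294002 on channels could explain those. Such agreement between independent perturbations is the standard for assigning a kinase. Run the films with your normal vehicle control and, if ruffling stops, draw PI3K as required.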